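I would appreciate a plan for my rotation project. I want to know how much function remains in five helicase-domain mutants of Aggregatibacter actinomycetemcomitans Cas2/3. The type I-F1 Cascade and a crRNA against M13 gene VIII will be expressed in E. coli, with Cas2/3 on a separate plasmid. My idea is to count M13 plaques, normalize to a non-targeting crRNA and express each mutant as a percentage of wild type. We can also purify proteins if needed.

Those percentages could assign substantial activity to a mutant that has none. This Cascade suppresses M13 plaques without Cas2/3, provided it can bind its target. A non-targeting crRNA abolishes that binding along with degradation, so your normalization would hand Cascade's contribution to the mutant. Use plasmid transformation, where efficient interference needs the whole system.

1. Build seven BL21-AI strains with the same Cascade and crRNA. Five receive your mutants, one receives wild-type Cas2/3, and one receives empty vector. The last matters most, because Cascade alone also causes marked partial interference with plasmids. Do not replace it with a target mismatched at positions 27–32 from the PAM. That target is bound without being cut in vitro, but its shorter R-loop may understate the effect of binding in cells.

2. Insert the gene VIII protospacer with its PAM into pUC19, making sure your expression plasmids have compatible origins and markers. Keep plain pUC19 as the non-target plasmid.

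3. Induce three cultures per strain with 0.1 mM IPTG and 0.2% arabinose, and make them competent. Transform separate aliquots with equal amounts of each plasmid, and plate dilutions on selective agar.

4. For each culture, divide non-target colonies per microgram by target colonies per microgram. Average the logarithms of these ratios to obtain L for each strain.

5. Confirm that the distance between the wild-type and empty-vector values clearly exceeds the replicate scatter. Then calculate each score as (L for mutant − L for empty vector) / (L for wild type − L for empty vector).

6. For direct evidence of cutting, incubate 5 nM supercoiled target plasmid with 30 nM Cascade, 1 µM Cas2/3 and 1.5 mM CoCl2 for an hour at 37 °C, and run a gel. Purified Cascade does not cut. Wild-type Cas2/3 nicks without ATP, and degrades the plasmid given 2 mM ATP and a regenerating system.

7. Rank the mutants by their transformation scores, reading one as wild-type function and zero as no detectable contribution beyond Cascade.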